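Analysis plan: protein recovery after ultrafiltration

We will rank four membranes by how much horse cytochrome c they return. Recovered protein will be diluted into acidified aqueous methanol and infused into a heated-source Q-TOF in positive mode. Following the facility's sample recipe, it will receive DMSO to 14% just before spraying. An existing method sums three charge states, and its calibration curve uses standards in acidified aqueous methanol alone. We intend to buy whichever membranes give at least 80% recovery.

Recovery will be calculated against new standards containing 14% DMSO, using charge states chosen in that solvent. Above about 3% DMSO, this protein's average charge declines under these conditions, by about one to three charges near 15%. The existing method could therefore count signal that has moved to higher m/z as protein lost on the membrane, and reject a good product.

Because findings vary between laboratories, we will first confirm the shift here. One standard will be run without DMSO, with 14%, and without it again after a flush, at fixed protein concentration, acid content and source settings. Scans will cover the whole envelope, with extra space at high m/z. We will compute mean charge as Σ(zI)/ΣI, with z the charge and I its intensity. A shift exceeding the gap between the DMSO-free runs will move our selection to the three neighbouring states with the highest total in DMSO.

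Standards and samples will then share the same solvent and windows. Only recoveries from that matched calibration will be judged against the 80% threshold.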